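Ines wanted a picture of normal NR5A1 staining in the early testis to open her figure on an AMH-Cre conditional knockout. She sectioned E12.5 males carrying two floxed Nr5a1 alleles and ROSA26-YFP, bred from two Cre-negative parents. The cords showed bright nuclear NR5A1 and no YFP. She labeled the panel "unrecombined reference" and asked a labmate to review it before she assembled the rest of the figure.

The label is right. An E12.5 reference becomes doubtful when the embryo carries AMH-Cre, because that driver can label essentially all Sertoli cells by then, despite its usual E14–15 date, while the protein lingers for about another day. Labs differ on this timing, so anyone using Cre carriers should check earlier stages in their own colony. Ines's embryos had two Cre-negative parents, however, so there was no recombinase to act at any age. She needs no earlier collection for this panel and can assemble the figure as planned.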